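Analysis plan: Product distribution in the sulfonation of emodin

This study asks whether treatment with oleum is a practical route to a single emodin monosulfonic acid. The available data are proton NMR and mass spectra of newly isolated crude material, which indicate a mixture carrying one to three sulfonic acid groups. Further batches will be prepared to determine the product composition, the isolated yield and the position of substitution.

The route will be judged after the crude has had time to converge. An immediate spectrum understates the attainable yield because sulfonation reverses once excess sulfur trioxide is removed. We expect both tri- and disulfonated emodin to give one monosulfonic acid within about three hours. We will assume no residual disulfonated fraction from activation or crowding, since these suggest only which group leaves first.

1. Emodin will be stirred in oleum, about 8 mL per mmol, for 24 hours at room temperature. The mixture will be poured onto ice and extracted with ethyl acetate, and the extract briefly dried and evaporated. Neutralization and rigorous drying will be omitted because they could slow the subsequent conversion.
2. A baseline spectrum will be acquired immediately with an internal standard, and the interval since quenching will be logged.
3. The complete crude will be stirred in acetonitrile/hexane at room temperature. Both liquid layers and any solid will be sampled after one and three hours, with amounts summed across phases.
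4. Mole fractions will be calculated as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), with I denoting a resolved integral and n the protons contributing to it.
5. Conversion will be accepted only if the amount of monosulfonic acid rises relative to the standard. Any regenerated emodin will be reported as excessive desulfonation.
6. The endpoint will be the disappearance of polysulfonated signals, with sampling extended if necessary. Only then will the product be purified on silica with 10:1 ethyl acetate/ethanol and weighed.
7. Identification will require three aromatic protons and [M−H]⁻ at m/z 349.00. Two-dimensional NMR will establish the substitution site.

Acid-catalyzed hydrolysis is the presumed mechanism, but this design does not isolate the effects of solvent, water or acid. Conclusions will be restricted to emodin, and any related substrate will receive a separate time course.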